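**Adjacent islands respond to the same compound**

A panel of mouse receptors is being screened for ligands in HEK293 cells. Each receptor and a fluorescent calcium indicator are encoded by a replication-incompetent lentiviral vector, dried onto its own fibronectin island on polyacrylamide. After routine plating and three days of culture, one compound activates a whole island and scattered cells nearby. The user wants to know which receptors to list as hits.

Listing the neighbours as weak hits could assign the compound to receptors it never activates. The scattered responders may carry the strong island's construct. Look at vector-free islands, where fluorescent cells divided by all cells gives an estimate of contamination.

Next, ask whether plating included a rinse of the dry array or a wash after attachment. Either can worsen mixing, possibly by carrying vector or loose cells sideways. Without that disturbance, vector largely stays on its own island, so more thorough washing is a poor first remedy.

Prepare a fresh print and seed it the same day, unrinsed, with cells in complete medium at around 40% confluence. Keep it motionless at room temperature for 30 minutes, then place it gently in the incubator with that medium still present. Record within two to three days, because overgrown mounds detach. Compounds can be perfused at that stage.

How much rinsing contributes is uncertain, as the evidence is qualitative. A washed dish from the same print will let you judge its effect in your assay.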